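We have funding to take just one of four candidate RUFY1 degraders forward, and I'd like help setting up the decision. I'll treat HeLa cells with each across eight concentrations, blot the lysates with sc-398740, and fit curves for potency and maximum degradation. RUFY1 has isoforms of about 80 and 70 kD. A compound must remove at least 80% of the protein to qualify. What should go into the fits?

The usual input would be both bands summed, but that could disqualify a good degrader. In HeLa lysates, this antibody's 70 kD band is non-specific and survives RUFY1 knockdown, despite matching the short isoform's size. A steady background like that gives your curves a false floor and understates maximum degradation.

Measure only the 80 kD band, divide by α-tubulin, and fit those values as percentages of vehicle. Label the curves long-isoform RUFY1, since the short isoform goes unmeasured. Advance the most potent compound that removes at least 80% of that upper-band signal.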